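Can a working intervention give exactly the same reading as its control? It can in sensory neurons. A peptide that frees a sodium channel from its tether leaves resting cells apparently unchanged, but lowers conductance in sensitized ones. Sensitization probably brings out extra channels that need tethering. More generally, a system must be in a responsive state before a negative result means much, and simplified conditions may not put it there.

The following case applies this to behavior.

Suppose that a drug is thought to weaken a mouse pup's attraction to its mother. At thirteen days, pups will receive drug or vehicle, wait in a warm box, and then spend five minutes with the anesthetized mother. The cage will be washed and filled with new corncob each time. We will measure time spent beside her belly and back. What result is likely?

Here too, the comparison takes place with an everyday input removed. The drug corresponds to the peptide, and a pup surrounded by unfamiliar smells to the resting neuron. If vehicle pups spend almost no time beside the mother, the drug cannot reduce that time, and it will look inactive whether it works or not. The neurons need provoking, however, while the pups apparently need settling.

That empty result is a real prospect, because most 13-day-old pups may freeze on entirely clean bedding. Unfamiliarity is probably responsible, and maternal scent alone does not overcome it. Reserve soiled bedding from each litter's cage, and give every pup an even layer containing 30 cc of it per 100 cc of clean corncob. Verify that most untreated pups reach the mother before testing the drug, and score immobility separately from approach.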